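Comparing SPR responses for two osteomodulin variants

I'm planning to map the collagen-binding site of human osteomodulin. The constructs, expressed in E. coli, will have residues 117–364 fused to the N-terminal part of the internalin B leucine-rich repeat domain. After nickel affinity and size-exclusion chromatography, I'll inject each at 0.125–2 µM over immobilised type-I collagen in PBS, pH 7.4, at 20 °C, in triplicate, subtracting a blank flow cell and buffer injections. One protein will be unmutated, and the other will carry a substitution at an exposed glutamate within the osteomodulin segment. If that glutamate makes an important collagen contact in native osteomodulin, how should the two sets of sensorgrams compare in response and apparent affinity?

Let's sketch the two proteins. They have essentially the same mass and the same internalin B segment, and they meet the same collagen surface, so response differences should track occupancy.

Could the fusion partner mislead us? The blank cell would not subtract any collagen binding by internalin B, but that binding would have to rival osteomodulin's to hide the mutation. We have little reason to expect this from a short N-terminal piece serving as a folding cap. Grafting it onto another leucine-rich repeat should also preserve the downstream binding face, and we are assuming that this glutamate makes an important contact. Any modest effect of the fusion is shared by both proteins.

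We should also consider the concentration range. If binding is weak, 2 µM will not approach saturation, and the fitted affinities will be loose. However, response below saturation scales roughly inversely with the dissociation constant, so the comparison remains sensitive.

We should therefore see concentration-dependent binding for the unmutated chimera and lower responses for the mutant at matched concentrations, possibly with faster dissociation. The mutant's apparent dissociation constant should be higher, meaning weaker affinity. If its signal approaches baseline, we would report a lower limit for that constant.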